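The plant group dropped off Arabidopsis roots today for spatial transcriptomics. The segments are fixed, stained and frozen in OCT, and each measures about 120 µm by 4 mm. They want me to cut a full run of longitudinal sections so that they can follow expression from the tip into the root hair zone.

A tip-to-hair-zone section arises only when the root parallels the blade's path. Under 2° of slope would cost me every one, however well I squared the block. So I will cut a plain OCT bed flat on the chuck, free the cold root from its old medium, lay it fully against the bed, and freeze it under chilled OCT. The head angle and chuck rotation must stay unchanged. I cannot assume root RNA tolerates this, so I will compare its integrity in moved and unmoved spares.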